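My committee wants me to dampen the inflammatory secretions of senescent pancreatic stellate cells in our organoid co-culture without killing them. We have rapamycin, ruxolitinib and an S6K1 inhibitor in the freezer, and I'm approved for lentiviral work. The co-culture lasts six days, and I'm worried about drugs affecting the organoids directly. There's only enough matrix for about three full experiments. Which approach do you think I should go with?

I'd use doxycycline-inducible RELA knockdown in the stellate cells, since all three drugs can affect the organoids directly.

1. Transduce and select before inducing senescence, using two hairpins and a non-targeting control.
2. Pilot without matrix. Once the cells are senescent, give 0.1 to 0.5 µg/mL doxycycline for four days, then six more in organoid medium, refreshing every 48 hours. Confirm that IL-6 and IL-8 secretion falls while the cells stay alive and arrested.
3. Spend the matrix on three independent replicates, with doxycycline in every arm, including organoids alone.

If knockdown kills the cells or time is short, pretreat them with 20 nM rapamycin for three days and wash thoroughly. Check that suppression lasts six days, and test for carryover by measuring phospho-S6 in cells given their conditioned medium. I wouldn't substitute the S6K1 inhibitor without its own pilot, as it may suppress phospho-S6 yet barely lower cytokines.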